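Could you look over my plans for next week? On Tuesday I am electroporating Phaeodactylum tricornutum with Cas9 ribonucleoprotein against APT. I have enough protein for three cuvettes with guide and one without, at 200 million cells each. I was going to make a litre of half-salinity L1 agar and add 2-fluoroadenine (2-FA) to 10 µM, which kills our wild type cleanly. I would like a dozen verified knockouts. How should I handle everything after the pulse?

Each colony you want begins as a cell that loses both APT alleles, runs down its remaining enzyme, and so stops converting 2-FA into a harmful product. It must then grow up on the selection plate, and your present recipe would lose many such cells at that stage.

The change that matters most is to add 5 µg/ml adenine. This looks wrong, because APT is the very enzyme that salvages adenine and the dose is toxic to wild type. Even so, knockout recovery is much better with it, and 2-FA continues to kill unedited cells. The reason has not been worked out.

1. Leave the cells free of selection until Thursday so that APT protein can decline. Two days is a starting point rather than a known optimum.
2. Make the agar with 1.53 mg of 2-FA and 5 mg of adenine free base per litre. Also pour a few plates with 2-FA alone and a few with neither compound.
3. Spread a small diluted sample from each cuvette on the plain plates to check viability, which adenine would distort.
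4. Plate everything left from two guide cuvettes on the supplemented agar, at several densities, to find one that gives separate colonies without background.
5. Divide the third equally between 2-FA plates with and without adenine, and do likewise with the guide-free cuvette. There is little direct evidence on how large the improvement is, and this will show you. Both sets of control plates should remain empty.
6. Give the colonies two weeks or longer, then restreak them and sequence both APT alleles.
7. For each medium, multiply the colony count by the fraction confirmed as edited and divide by the number of cells plated. Use that yield to plan any further cuvettes.

Keep your wild-type stock in its normal medium, without adenine.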